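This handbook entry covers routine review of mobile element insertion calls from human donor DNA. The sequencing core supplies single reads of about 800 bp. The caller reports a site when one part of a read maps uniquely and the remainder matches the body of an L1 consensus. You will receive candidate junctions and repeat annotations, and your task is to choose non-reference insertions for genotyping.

The consensus here is L1, which is unrelated to 7SL RNA. Alu searches need a 200 bp exclusion around 7SL annotations because Alu descends from that RNA, but ordinary filtering suits this search.

1. Remove calls within breakpoint uncertainty of reference L1 copies, since they may represent existing elements.
2. Keep that margin small, because fragment-length padding addresses read-pair artifacts and these are long split reads.
3. Retain calls near 7SL loci, whose sequence will not mimic L1.
4. Confirm a random sample by PCR to measure the error rate.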